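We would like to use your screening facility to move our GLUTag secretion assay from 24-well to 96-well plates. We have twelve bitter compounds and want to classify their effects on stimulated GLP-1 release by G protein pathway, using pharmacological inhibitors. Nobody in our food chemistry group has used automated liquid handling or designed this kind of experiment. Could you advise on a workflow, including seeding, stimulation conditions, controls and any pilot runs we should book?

I'd book liquid handler training and two pilots before screening.

1. Pilot seeding at 30,000, 50,000 and 70,000 cells per Matrigel-coated well, assaying after 48 hours. Fill edge wells with buffer and pipette slowly, since GLUTag detach easily. Stimulate for two hours with 300 nM phorbol ester (PMA) in 1 mM glucose, aiming for threefold release and CVs below 15%. Avoid forskolin/IBMX, because the Gq blocker YM-254890 suppresses that response and could make compounds look Gq-dependent.
2. Pilot six concentrations per compound, checking viability and immunoassay interference. Try 50 mM KCl too, since PMA can mask effects, and confirm that both blockers spare your chosen stimulus.
3. Screen active compounds with YM-254890 for Gq (start at 100 nM, 30 minutes) and pertussis toxin for Gi/gustducin (100 ng/mL, overnight), in triplicate on three days.

Include basal, stimulated, inhibitor-only and stimulus-plus-inhibitor controls with matched DMSO on every plate, plus bombesin (without PMA) and somatostatin to verify the respective blockers. Bring your current protocol and solubility data, and price HTRF detection, which simplifies automation.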